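A hasty reader would count dimly stained mast cells in a marrow culture as other blood lineages. These cells hold antibodies regardless of their target, probably through their granules. A tube with the lineage antibodies omitted cannot reveal this, but one with irrelevant antibodies can.

Similarly, lipid-protein disks carrying a signal protein expand mouse blood progenitors, yet empty disks also increase cell numbers, for unknown reasons. Comparison with buffer awards all the growth to the cargo. Both controls remove too much.

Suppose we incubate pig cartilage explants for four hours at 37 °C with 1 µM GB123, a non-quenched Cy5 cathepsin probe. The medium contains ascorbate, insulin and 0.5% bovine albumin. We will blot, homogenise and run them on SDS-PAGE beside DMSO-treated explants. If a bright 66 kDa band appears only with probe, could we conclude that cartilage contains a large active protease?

The DMSO sample lacks the entire probe. Such a comparison assigns anything a reagent's body does to its specialised part.

| Case | Credited feature | Accompanying material |
|---|---|---|
| Marrow | Antigen recognition | Rest of the antibody |
| Progenitors | Cargo | Disk |
| Cartilage | Protease-reactive warhead | Dye and scaffold |

We could therefore invent a protease. In serum-grown cells, GB123 and its nonreactive amide analog GB125 both strongly label albumin near 66 kDa. The signal survives SDS-PAGE for unknown reasons, and is only weak with quenched GB119. In explants, albumin remains a suspicion to check.

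Run GB125 at the same 1 µM, and pretreat other explants for one hour with the inhibitor 50 µM JPM-OEt before GB123. An albumin band should persist in both. Score only bands that the inhibitor suppresses and GB125 fails to label.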